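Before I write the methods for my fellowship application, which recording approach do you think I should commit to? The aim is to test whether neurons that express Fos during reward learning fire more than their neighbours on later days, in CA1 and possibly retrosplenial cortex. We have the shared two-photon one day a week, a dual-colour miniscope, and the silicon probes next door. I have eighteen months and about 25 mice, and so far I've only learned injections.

I would commit to two-photon calcium imaging in CA1, with retrosplenial cortex as an extension. It is the most reliable way to identify tagged cells and follow them and their neighbours across days.

Use TRAP2 crossed to Ai14 with AAV GCaMP8m, giving 4-OHT at about 50 mg/kg immediately after a head-fixed learning session. Image before learning, then at 7, 14 and 21 days, which suits both tdTomato accumulation and your weekly slot. The baseline tells you whether tagged cells were already more active.

Budget five mice for learning windows, fourteen for the experiment including losses, and six for unrewarded controls. Allow roughly five months for training and piloting, eight for collection and five for analysis and slippage.

The alternatives are better in particular cases:

- Choose the miniscope if the task requires free movement or daily recording, but first confirm that you can assign red labels to individual cells despite background fluorescence.
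- Choose probes if actual spike rates or timing are essential. You would need optotagging and a committed collaborator, and tracking across days is harder.

Write the aim in terms of calcium event rates and integrated ΔF/F, with the mouse as the unit of replication. Recently Fos-induced CA1 cells can give less signal per spike in slices, so imaging could understate their firing. That may not hold for TRAP2 and GCaMP8m weeks later, so have a collaborator patch and image tagged and untagged neighbours at matched spike counts in slices from your pilot mice.

Start breeding and window practice early, and train mice on a replica rig so that your microscope day goes entirely on imaging.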